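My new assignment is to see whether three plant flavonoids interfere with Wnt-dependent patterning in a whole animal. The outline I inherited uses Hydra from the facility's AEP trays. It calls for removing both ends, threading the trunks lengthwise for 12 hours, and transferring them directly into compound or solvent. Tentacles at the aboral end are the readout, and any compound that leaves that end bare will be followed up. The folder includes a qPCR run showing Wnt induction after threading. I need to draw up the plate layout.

Before I can detect inhibition, my solvent controls have to grow ectopic tentacles. As written, this outline could leave every well bare and make all three compounds look active.

The largest problem is the animal. Basel and 105 make ectopic heads after sustained wounding, but AEP's baseline can be essentially zero. The qPCR in the folder does not reassure me, because Wnt genes come up in all three strains.

The next problem is the direct transfer. Each trunk would keep its regenerating oral end, which holds back head formation at the other end. Changing strain alone would therefore still give me few or no aboral heads.

I will work in this order.

1. I will order Basel and pilot it beside our AEP without test compounds. The case against AEP rests on sparse evidence from transverse wounds, so I want to see how it behaves when threaded. The pilot frequencies will set my group sizes.

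2. I will amputate head and foot, thread at once, and leave the line for 12 hours. On removing it, I will slice off the oral half and plate the remainder.

3. Pieces will recover in a flavonoid or its matched solvent. For a reference inhibitor, I will compare 5 µM iCRT14 with 0.05% DMSO, expecting fewer tentacles when TCF-dependent transcription is blocked.

4. Each run will include Basel without head or foot, impaled transversely for 12 hours, to show that induction works. Impaled intact animals will be the negative control, and immediate withdrawal will show how much depends on keeping the wound open.

5. I will count ectopic tentacles per piece four days after injury and note dead or disintegrating pieces separately.

A compound earns follow-up only if healthy treated pieces make fewer tentacles than a solvent group that clearly responded. The plate layout can wait until I have that baseline.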